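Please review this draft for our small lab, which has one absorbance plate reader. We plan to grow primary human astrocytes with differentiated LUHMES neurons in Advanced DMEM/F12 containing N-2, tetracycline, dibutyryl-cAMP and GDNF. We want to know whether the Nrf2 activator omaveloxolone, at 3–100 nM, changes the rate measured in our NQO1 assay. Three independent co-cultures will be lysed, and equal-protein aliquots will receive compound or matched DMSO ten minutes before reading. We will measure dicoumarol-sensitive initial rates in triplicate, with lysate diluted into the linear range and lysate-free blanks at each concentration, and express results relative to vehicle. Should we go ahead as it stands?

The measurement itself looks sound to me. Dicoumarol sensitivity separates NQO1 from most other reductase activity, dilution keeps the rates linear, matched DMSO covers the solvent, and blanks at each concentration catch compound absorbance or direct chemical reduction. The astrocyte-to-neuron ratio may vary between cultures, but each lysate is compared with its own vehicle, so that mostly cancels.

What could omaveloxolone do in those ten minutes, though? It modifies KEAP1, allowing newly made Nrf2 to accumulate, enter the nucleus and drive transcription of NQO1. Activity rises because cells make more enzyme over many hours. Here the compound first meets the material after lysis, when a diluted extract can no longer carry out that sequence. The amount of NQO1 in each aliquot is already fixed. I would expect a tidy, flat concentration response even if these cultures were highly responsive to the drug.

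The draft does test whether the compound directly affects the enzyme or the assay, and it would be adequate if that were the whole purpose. Do I have grounds to assume another purpose? The request concerns the rate measured in the assay and makes no claim about induction. A flat response would answer it usefully, by showing no detectable interference over 3–100 nM. A concentration-dependent change that survived blank subtraction would point to an effect on the reaction in the lysate. Ten minutes is a reasonable preincubation for that kind of test.

The growth conditions matter little for the same reason. If the neuronal medium raised or lowered resting Nrf2 activity, that could affect an experiment on living cells. Here it would only set how much NQO1 is in the extract before it is divided. Each treated aliquot and its DMSO partner start with the same enzyme, already diluted to give linear rates, so there is nothing to gain by comparing media first. The readout also needs nothing beyond the existing absorbance reader.

My advice is to run the draft as written, with the three independent cultures as the replicates, and describe the outcome as omaveloxolone's direct effect on measured NQO1 activity in lysate.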